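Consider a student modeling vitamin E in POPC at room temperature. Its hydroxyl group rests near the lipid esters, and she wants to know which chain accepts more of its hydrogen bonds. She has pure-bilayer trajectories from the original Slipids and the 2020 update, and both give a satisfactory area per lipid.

Matching areas can conceal different interfaces. The update improves headgroup and glycerol order but worsens sn-1 order severalfold and aligns the esters, so the original is the better starting point.

To verify this, calculate S = ⟨3cos²θ − 1⟩/2 per hydrogen, θ being the bond's angle to the bilayer normal. Upper sn-1 values should match NMR, with partners on C2 and on C3 agreeing within 0.02. Structural reasoning also puts the sn-1 ester nearer the midplane than sn-2, so require a gap exceeding the block-averaged uncertainty. Effects on solutes remain untested, so compare hydrogen-bond preferences under both versions.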